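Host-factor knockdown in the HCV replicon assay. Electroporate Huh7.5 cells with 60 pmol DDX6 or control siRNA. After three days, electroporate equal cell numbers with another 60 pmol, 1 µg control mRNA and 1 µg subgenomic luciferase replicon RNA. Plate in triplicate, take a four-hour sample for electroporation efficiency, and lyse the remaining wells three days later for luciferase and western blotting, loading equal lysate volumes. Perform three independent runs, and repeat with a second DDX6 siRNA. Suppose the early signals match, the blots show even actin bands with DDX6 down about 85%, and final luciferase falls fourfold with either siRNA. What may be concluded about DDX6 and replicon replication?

What does the luciferase signal actually count? It reflects enzyme in the well, which depends on cell number, replicon RNA per cell and translation of that RNA. By three days, input RNA has largely decayed, so the signal comes mainly from replication.

My first worry is that six days of DDX6 depletion could slow growth or kill cells. If replication were untouched, I would need roughly a quarter as much cell material to explain the result. Because the gels were loaded by equal lysate volume, that loss would appear as much weaker actin. Loading equal protein would have hidden it, but here the bands are even. Actin blots can miss modest differences, yet a fourfold deficit would be hard to overlook at an ordinary, unsaturated exposure.

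Could poorer delivery or translation give the same signal? The four-hour samples come from cells already depleted for three days, and they match, which argues against a substantial defect in either delivery or initial translation. An off-target effect is also possible, but two different siRNAs would have to produce the same fourfold fall by coincidence, which I find unlikely.

I would conclude that DDX6 supports efficient replication of the HCV subgenomic replicon in Huh7.5 cells, with about 85% depletion reducing the replication readout about fourfold, beyond anything cell loss or electroporation plausibly explains. The result doesn't establish that DDX6 is absolutely required or acts directly on the replicase, nor does it separate RNA synthesis from RNA stability or later translation.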